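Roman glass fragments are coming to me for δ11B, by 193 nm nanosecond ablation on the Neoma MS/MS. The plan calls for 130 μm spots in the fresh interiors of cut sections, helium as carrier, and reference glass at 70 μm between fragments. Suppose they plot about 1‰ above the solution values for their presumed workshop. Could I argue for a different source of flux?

Burial weathering is everyone's first thought, but I will be sampling fresh interiors.

I am less comfortable that unknown and reference are to be sampled at different scales. Similar composition does not guarantee similar instrumental bias when the sampling differs, and the remainder shows up as an offset from other methods.

My fragments get the larger beam. For carbonates on this setup, that raises δ11B, possibly by coarsening the aerosol, whereas older instruments and loading models would have it fall. I can only suspect the same of ancient glass, but it would be enough to invent a new flux source, so I could not make the argument.

I will run fragments and reference at 70 μm, or enlarge both if signal demands it, keeping fluence, repetition rate and mode alike. I won't rescale for ablation yield, since equal width outperforms equal mass here even with a twofold difference in rate. Triplicates of a homogeneous soda-lime glass at 50, 70 and 130 μm, against the 70 μm reference, should reveal any rise. Before discussing provenance, I also want a secondary glass to agree with its accepted value under matched beams.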